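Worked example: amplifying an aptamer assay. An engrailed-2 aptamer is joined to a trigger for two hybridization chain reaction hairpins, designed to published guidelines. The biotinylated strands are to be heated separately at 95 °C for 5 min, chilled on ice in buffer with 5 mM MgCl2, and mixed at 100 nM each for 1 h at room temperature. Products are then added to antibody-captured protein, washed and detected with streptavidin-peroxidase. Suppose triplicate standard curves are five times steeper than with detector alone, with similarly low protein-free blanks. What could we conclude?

Let's follow the strands through. Heating them separately and chilling them favours intramolecular folding, and five minutes with magnesium does little harm to DNA, although it would threaten RNA. Magnesium then supports both aptamer folding and hybridization. Biotin recruits peroxidase, with crowding limiting how many labels are usable. If hairpins polymerised without a trigger and stuck to the antibody, block or plastic, we would see higher blanks, and we don't.

Next we count the strands. With 100 nM of each, there is only one of each hairpin per trigger on average, so the hairpins run out quickly. If all three strands carry one biotin, we average about three labels per aptamer. Chain lengths will vary, and longer products may be retained or detected better, so a fivefold gain is plausible. We just can't read it as a chain length or as evidence of long polymers.

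Then we ask what the DNA does to this protein. Engrailed-2 has a homeodomain that binds duplex DNA, especially TAAT-containing sites, and the chain reaction makes duplex. Direct binding would be invisible in protein-free blanks. To explain most of the gain, though, it would have to survive washing and outdo a selected aptamer. Without a good recognition site in the hairpins, that is unlikely, since nonspecific complexes generally dissociate quickly. Even if it contributed, the signal would still track captured engrailed-2. Checking the sequences and trying a scrambled aptamer with the same trigger would settle the attribution.

So we can conclude that adding the hairpins gives about five times more signal per unit of engrailed-2 without raising background, consistent with short chain reaction products carrying extra biotin. If the scatter of the blanks is also unchanged, the detection limit should improve roughly fivefold. That conclusion applies to these standards, with performance in biological samples still to be measured.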